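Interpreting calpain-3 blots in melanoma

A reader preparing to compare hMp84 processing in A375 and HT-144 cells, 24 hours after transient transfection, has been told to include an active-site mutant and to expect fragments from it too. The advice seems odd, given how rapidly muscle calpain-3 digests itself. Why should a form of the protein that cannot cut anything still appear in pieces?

Other proteases probably do most of the cutting, although none has been identified. The C42S substitution abolishes hMp84's activity but leaves its cleavage sites available to other enzymes. Cleavage could also occur during non-denaturing extraction. Muscle calpain-3 does autolyze rapidly, and whether splicing or cell type accounts for the difference is unsettled.

The pattern itself is established. In both melanoma lines, wild type and mutant give comparable amounts of full-length protein and similar fragments. The mutant's fragments are fainter in HT-144, which leaves room for some autolysis there. A smaller band alone therefore cannot demonstrate self-cleavage.

For each line, transfect empty vector, wild type and sequence-verified C42S in parallel. Harvest attached and floating cells separately at 24 hours and retain both, as the wild type causes detachment. Compare the bands at about 84 and 60 kDa on one gel with a loading check. Expect the two constructs to share fragments in each line, and report those fragments as forming without hMp84's own active site.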